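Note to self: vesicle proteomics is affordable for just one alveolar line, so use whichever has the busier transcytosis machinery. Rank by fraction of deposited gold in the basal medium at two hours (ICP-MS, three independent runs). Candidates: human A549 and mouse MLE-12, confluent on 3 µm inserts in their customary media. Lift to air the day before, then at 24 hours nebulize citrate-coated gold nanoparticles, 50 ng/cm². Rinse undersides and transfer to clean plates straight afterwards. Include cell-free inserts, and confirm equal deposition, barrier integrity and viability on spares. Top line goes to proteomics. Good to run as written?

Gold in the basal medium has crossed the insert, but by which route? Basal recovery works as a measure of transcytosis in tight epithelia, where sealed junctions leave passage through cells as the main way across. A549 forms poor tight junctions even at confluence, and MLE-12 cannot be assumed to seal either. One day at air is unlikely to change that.

The integrity spares should at least show whether one line is much leakier than the other. Is anything else left unmatched when the gold lands?

One thing is, although no amount of rereading this protocol would reveal it. Limited experimental evidence indicates that air-lifted cells rebuild a liquid layer, which can be several times deeper on one line than on another within a day. Gold can appear later beneath the deeper layer even when the next day's totals agree. Depth has not been proved to cause that lag, but it is a real risk for a ranking made at two hours.

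So the plan should not run as written. First I will collect the unrinsed surface liquid from about ten extra inserts per line, 24 hours after lifting. Each microlitre per cm² corresponds to 10 µm of depth, and a film too thin to pipette can be measured by confocal imaging. If the lines differ, I will add liquid to the shallower one until they match and confirm barrier integrity again. Only a difference in passage that holds at equal depth will count toward choosing the line.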